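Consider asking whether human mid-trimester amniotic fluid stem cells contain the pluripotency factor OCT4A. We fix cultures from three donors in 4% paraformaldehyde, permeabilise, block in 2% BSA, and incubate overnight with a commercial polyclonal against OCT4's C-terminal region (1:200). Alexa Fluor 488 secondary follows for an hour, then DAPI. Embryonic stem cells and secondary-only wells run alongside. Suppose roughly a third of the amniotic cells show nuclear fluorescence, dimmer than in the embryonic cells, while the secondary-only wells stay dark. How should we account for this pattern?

We should read this pattern as nuclear binding by the primary antibody, which does not establish that the amniotic cells contain OCT4A. Cells with no OCT4A at all could give the same picture.

The difficulty lies in the region the antibody recognises. OCT4A is distinguished by its N-terminal domain, encoded by exon 1, whereas its C-terminus is shared with OCT4B, which does not sustain pluripotency. Some OCT4 pseudogenes can also yield closely related proteins, and a polyclonal may bind unrelated proteins as well.

Could such cross-reaction really account for nuclear staining in a third of the cells? We would need another target that reaches the nucleus in modest amounts. OCT4B is often cytoplasmic, but its various forms are not strictly confined there, and pseudogene products can retain the nuclear localisation signal. A dim signal in a subset of cells therefore fits these alternatives at least as well as it fits a subpopulation with low OCT4A.

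Our controls cannot separate these explanations. The dark secondary-only wells tell us that the signal depends on the primary antibody, without identifying what it binds. The embryonic cells show that the stain works where OCT4A is abundant. Even agreement among all three donors would not help, because a cross-reacting protein typical of this cell type would appear in each.

To decide, we would repeat the staining with a monoclonal against the OCT4A N-terminus, including adult fibroblasts as a biological negative. Because some pseudogene products share that region too, we would also run RT-PCR on DNase-treated RNA with primers that discriminate against pseudogenes, and sequence the product. A western blot should show a band at roughly 45 kDa matching that of the embryonic cells. If these tests are positive only in the embryonic cells, we would attribute the original fluorescence to cross-reaction.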